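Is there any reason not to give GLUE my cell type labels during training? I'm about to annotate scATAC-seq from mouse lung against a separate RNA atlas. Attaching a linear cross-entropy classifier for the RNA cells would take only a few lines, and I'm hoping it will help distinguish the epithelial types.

Yes, that addition makes GLUE's ATAC labels less accurate. Most deep integration methods gain nothing clear from it (scDML is a strong exception), and around half grow more confidently wrong on types missing from the atlas.

Train without labels, then classify each ATAC cell by its 30 nearest RNA neighbors. To test supervision, compare zero with a few positive loss weights on held-out annotated ATAC cells, using that same readout. Stay unsupervised unless balanced accuracy improves beyond seed-to-seed variation and you have checked for overconfidence on missing types.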